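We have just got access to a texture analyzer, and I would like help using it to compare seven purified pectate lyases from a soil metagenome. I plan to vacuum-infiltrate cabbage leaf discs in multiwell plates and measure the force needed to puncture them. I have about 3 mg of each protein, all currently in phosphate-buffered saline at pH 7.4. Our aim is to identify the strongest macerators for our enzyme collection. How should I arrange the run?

The customary layout puts every enzyme in the same buffer, but that partly ranks them by how close their optima lie to its pH. A precise force reading carries this bias just as a visual score does.

Find the optima first. Prepare overlapping 50 mM acetate, MES, Tris and glycine buffers spanning pH 3.8 to 10, with 0.2% polygalacturonate and 0.1 mM calcium chloride. Mix 190 µL with 10 µL of desalted enzyme, and find where absorbance at 235 nm rises fastest against matching blanks.

Dialyze each protein to that pH, or the closest it tolerates. Drop the phosphate, as it precipitates calcium. Spin, confirm activity, and adjust to 0.4 mg/mL with equal calcium.

Pair every enzyme well with discs from the same leaf in that enzyme's final dialysate, because acid or alkali alone may weaken tissue. Add inactivated enzyme wells too. Puncture separate discs at five hours and then daily, and rank by force lost relative to the paired dialysate, stating each pH. The supporting evidence is sparse and mostly visual, so run a common-buffer plate to measure the difference yourself.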